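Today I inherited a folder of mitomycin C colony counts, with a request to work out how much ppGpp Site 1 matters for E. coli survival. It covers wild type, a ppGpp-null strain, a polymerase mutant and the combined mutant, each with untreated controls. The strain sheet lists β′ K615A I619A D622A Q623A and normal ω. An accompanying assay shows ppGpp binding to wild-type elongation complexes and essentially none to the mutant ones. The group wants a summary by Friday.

Could I believe a small effect if I found one? I would hesitate with the older R362A R417A K615A ωΔ2–5 strain, because it keeps most of the guanine pocket and can make Site 1 seem unimportant. This strain has lost the residues that recognize the base, however, and someone has already checked binding in the relevant complex. I have no reason to redesign it, so I can analyze the counts normally.

I will correct for dilution, divide treated by untreated counts for each culture, and plot log survival against dose with replicate uncertainty. Then I will compare the mutant's drop from wild type with the null's drop. I will also check that the combined strain is no more sensitive than the null wherever both remain countable.

If the null is sensitive and the mutant tracks it, Site 1 carries most of the protection. If the mutant instead tracks wild type, I will report that the site is largely dispensable. Its role with mitomycin C is not established, so I will let these counts decide.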